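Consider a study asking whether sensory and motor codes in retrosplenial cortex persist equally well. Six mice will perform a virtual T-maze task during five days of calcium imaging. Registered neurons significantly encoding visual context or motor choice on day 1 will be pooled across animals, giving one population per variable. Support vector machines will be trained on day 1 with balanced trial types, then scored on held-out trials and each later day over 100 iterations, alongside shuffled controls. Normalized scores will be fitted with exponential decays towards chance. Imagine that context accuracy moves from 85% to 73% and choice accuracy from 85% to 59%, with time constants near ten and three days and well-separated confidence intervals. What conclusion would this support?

I'll begin with the margins above chance. Context falls from 35 points to 23, retaining about two thirds, while choice falls from 35 to 9, retaining about a quarter. Over four elapsed days, those give time constants of roughly 9.5 and 2.9 days, matching the fits.

Could context simply have spare signal hidden by a ceiling? It would need a substantial head start, but both decoders begin at 85%, well short of saturation. Under a rough Gaussian model, both start at a d′ near 2.1, with context ending near 1.2 and choice near 0.45. The difference survives that change of scale.

I also wonder about selecting neurons on day 1, which can flatter the starting score. For choice to be decaying as slowly as context, its true starting accuracy would have to be about 64%, an inflation of some 21 points with none for context. That seems unlikely with the same selection procedure, and it would appear as an abrupt drop on day 2 followed by slow decay. Registration errors could likewise shorten both time constants, but with both populations drawn from the same sessions, I see no reason for a threefold difference.

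I would conclude that the day 1 population code for visual context persists better than the code for motor choice in retrosplenial cortex during this task, decaying roughly three times more slowly. The ten-day figure is approximate because it exceeds the recording span, and choice may still be represented on later days in a reorganized pattern.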